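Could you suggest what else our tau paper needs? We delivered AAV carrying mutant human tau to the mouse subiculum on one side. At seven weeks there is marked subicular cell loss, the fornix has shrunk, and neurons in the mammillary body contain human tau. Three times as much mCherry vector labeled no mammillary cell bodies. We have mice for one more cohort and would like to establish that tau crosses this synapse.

Spend that cohort on finding out whether mCherry also reaches mammillary neurons when the fornix is dying. A leading explanation for your result is that collapsing terminals let out AAV, which then drives tau production in the target. Tripling the mCherry dose never created that condition, so it lends no weight to tau crossing the synapse.

Use four groups: your present tau dose, a dose that spares the pathway, mCherry alone, and mCherry plus your present tau dose. Hold capsid, promoter and the seven-week interval constant, and equalize total particles in the two mCherry groups. Express subicular counts as a percentage of the uninjected side, and check the projection's own terminals.

Should red mammillary neurons turn up only with the mixture, suspect vector release. Should tau appear without mCherry despite equal damage and sensitive staining, your interpretation becomes stronger.

The release mechanism has not been shown directly, so reserve tissue for transgene in situ hybridization and for genome PCR on isolated mammillary neurons. Tau without either nucleic acid would support transfer of the protein.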